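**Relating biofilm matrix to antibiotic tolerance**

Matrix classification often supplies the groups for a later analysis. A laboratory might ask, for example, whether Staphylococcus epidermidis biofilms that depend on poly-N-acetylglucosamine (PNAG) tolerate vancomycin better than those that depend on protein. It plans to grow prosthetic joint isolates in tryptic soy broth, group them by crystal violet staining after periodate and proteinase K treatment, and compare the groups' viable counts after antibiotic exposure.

The comparison is only as sound as the grouping. Periodate leaves some PNAG-dependent biofilms intact, including those of heavy producers. If such a biofilm also requires protein, it will be placed in the protein-only group, distorting any association with tolerance. A responsive positive control offers no protection, since strains differ in their susceptibility. Groups should instead be assigned with the PNAG-degrading enzyme dispersin B.

1. Prepare washed replicate biofilms of each isolate, of PNAG-dependent ATCC 35984 and of a known PNAG-independent strain. Provide matched reagent-free wells for every treatment.
2. To test PNAG dependence, apply 200 µl of dispersin B, 20 µg/ml in Tris or water, at 30°C for 30 minutes.
3. To test protein dependence, incubate separate wells at 37°C for two hours with 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5.
4. Check periodate locally, because resistance appears in some laboratories and not in others. Incubate further wells at 37°C for two hours with 10 mM sodium metaperiodate in water or 50 mM sodium acetate, pH 4.5.
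5. Rinse and stain. Confirm that reagent-free wells are well above background, and accept only losses greater than replicate variation.

Any isolate that dispersin B detaches is PNAG-dependent. If periodate detaches it too, periodate will serve for that isolate under the same conditions. If periodate fails, it has missed the dependence, although the comparison does not reveal why. Detachment by periodate without a response to dispersin B does not establish PNAG, because other sugars are also oxidized. Failure of both leaves the question open.

Before analyzing vancomycin survival, list unresolved isolates separately and create a mixed group for every isolate that each enzyme removes, even in part. Then compare viable counts using these enzyme-based assignments.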